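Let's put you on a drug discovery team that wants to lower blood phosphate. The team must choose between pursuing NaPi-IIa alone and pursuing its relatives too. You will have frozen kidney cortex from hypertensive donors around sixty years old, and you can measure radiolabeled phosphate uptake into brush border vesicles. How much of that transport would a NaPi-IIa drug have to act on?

Most of you would reach for LC-1, a published NaPi-IIa inhibitor, and call whatever disappears your target. But LC-1 hits the whole SLC34 family, so you would probably oversell a selective drug. In this tissue it takes out around 20 to 40 percentage points more sodium-dependent uptake than BAY-767, which is selective for NaPi-IIa.

So run them side by side on every preparation, each at 100 micromolar, with a vehicle control and 1% DMSO everywhere. Allow ten seconds of uptake at 25 degrees Celsius and pH 7.4. Take uptake in 125 millimolar sodium chloride, subtract uptake in the same concentration of potassium chloride, and ask what percentage of the control signal each drug removes.

LC-1 estimates the family total. BAY-767 tells you NaPi-IIa carries at least that much, so long as it is still selective at this dose. That reading is recommended, though it still awaits independent confirmation in human tissue.

Does the gap justify a broader drug? Not by itself, because it could include NaPi-IIa that BAY-767 missed. Take both numbers to your team, and mark the gap as unassigned.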